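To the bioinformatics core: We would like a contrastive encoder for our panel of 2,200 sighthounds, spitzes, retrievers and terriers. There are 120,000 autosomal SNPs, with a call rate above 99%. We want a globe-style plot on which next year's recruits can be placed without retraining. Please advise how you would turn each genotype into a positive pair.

Thank you for the details. A positive pair tells the network which differences to overlook, so it has to prepare it for individuals it has never seen. If the only differences are marked gaps, nothing obliges it to tolerate conflicting values, and it probably learns to identify each record from the intact remainder.

For your panel, that argues against simply masking SNPs, attractive though it is never to falsify a call. Next year's recruits would land in the wrong clade more often, around four times as often as with allele flipping for a small encoder on distinct breeds. Pushing the masking ceiling to 99% does not repair this.

We propose to rely on flipping and use masking only in support. Every view in every batch will receive two independent rates, each uniform from near zero to 0.99. At the first rate, we silently change calls by one allele, with 0 or 2 becoming 1, and 1 becoming 0 or 2 with equal probability. At the second, we then mark calls missing. Many training views will resemble no living dog, so please don't ask us to cap flipping at your array's error rate on that account.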